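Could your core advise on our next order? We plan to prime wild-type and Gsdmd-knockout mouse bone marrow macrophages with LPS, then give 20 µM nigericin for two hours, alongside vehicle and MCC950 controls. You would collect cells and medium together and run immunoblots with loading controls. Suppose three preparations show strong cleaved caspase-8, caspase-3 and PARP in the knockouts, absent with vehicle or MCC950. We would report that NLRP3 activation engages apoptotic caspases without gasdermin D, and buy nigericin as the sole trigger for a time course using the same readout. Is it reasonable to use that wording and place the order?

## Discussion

I would expect this result. Without gasdermin D, macrophages escape rapid pyroptosis but still assemble ASC specks, which can recruit caspase-8, while caspase-1 can also feed into caspase-3 activation through Bid. Two hours is a reasonable window for seeing that.

What if the cleavage had nothing to do with NLRP3? Nigericin is a potassium and proton ionophore, and at 20 µM it disturbs mitochondria and acidic compartments, so it could conceivably provoke apoptosis directly. However, MCC950 inhibits NLRP3 without stopping that ion transport, so direct toxicity should leave the bands in place. Their disappearance argues strongly against this alternative. LPS can also engage caspase-8 through TRIF, but the primed vehicle control covers that.

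I also wonder about sampling, since wild-type cells lyse and release their proteins while knockouts retain them longer. Collecting cells and medium together removes that bias, and loading controls across three preparations make a chance difference unlikely. Caspase-3 might go on to cleave gasdermin E and cause secondary lysis, but the proposed sentence concerns caspase engagement and makes no claim about how the cells finally die. Nor does it say that the pathway operates only in knockouts.

That leaves reliance on one trigger. Other NLRP3 stimuli may differ in timing and strength, yet the inhibitor already ties this response to NLRP3, and the time course uses the same stimulus and readout. A second agonist is unnecessary for that purpose.

With those results, I would consider the wording well supported and have little doubt about the interpretation. Use it and place the nigericin order.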